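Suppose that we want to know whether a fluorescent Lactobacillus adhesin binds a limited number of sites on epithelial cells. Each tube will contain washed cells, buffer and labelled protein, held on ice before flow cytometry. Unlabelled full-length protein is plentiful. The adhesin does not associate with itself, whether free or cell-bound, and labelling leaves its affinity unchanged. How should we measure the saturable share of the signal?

Competition is the natural approach, and it would put a complete adhesin in the role of blocker. Any blocker that binds both the target and the thing being counted can increase the signal. In bacterial adhesion assays, a full-length adhesin can reattach to bacteria and tie them to cells, so that a truncated competitor is needed.

Such a bridge must have something to hold at its far end. These tubes contain no bacteria, and unlabelled adhesin cannot capture labelled adhesin. It can only take its place.

We therefore use the full-length protein. Keep the labelled concentration fixed, add increasing unlabelled protein until fluorescence stops falling, and subtract that plateau from the signal without competitor. The difference is the saturable binding.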